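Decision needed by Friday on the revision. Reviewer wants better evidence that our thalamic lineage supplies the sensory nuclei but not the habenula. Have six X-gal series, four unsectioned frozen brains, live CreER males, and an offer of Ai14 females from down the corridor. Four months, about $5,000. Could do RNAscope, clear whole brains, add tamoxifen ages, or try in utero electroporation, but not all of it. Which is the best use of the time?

Add tamoxifen ages, using the Ai14 females. The weak point in your claim is the negative, since the habenula could be blank because one pulse missed its progenitors or, less likely, the lacZ reporter under-reported. This cross tests both.

Start timed matings as soon as the females transfer. Use your original age and dose, plus pulses about a day and a half either side, aiming for four to six Cre-positive brains from at least two litters per age. Include an oil-only litter, because Ai14 can leak. Collect at E18.5 to avoid tamoxifen-related delivery losses, fostering a cohort to P7 if you need sharper nuclear borders. That should fit into three months and, at typical cage rates, your budget.

Meanwhile, count the six X-gal series blind across dLGN, VPM/VPL, MGN and both habenular nuclei, reporting each animal separately. Score the new brains likewise, counting cell bodies because tdTomato also fills axons, and define the habenula with Brn3a immunostaining. Use one frozen brain to work up the antibody and keep three in reserve.

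If your lacZ line is ROSA26R, it labels most neurons with suitable drivers but may miss some in certain lineages. Whether it does in yours is uncertain, so compare it with Ai14 at matching pulse and collection ages. If the habenula stays blank, write "no contribution detected" with these pulses and reporters.

RNAscope on the frozen brains is the better choice if the reviewer is questioning the identity of the labeled cells, and is your fallback if there are no pregnancies by week six. Clearing would mostly redisplay the same result, and electroporation targets a location rather than your lineage.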